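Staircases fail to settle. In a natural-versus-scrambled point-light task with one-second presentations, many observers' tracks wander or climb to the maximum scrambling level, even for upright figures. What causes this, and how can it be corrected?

Most likely, your scrambling level does not map steadily onto visible distortion, or the staircase logic is wrong. First run a simulated perfect observer, whose track should fall to the minimum, then view twenty trials at maximum scrambling yourself.

1. If some maximum trials look natural, fix the scale. Phase offsets wrap around in cyclic actions, and random draws can leave a figure nearly intact. Rescale each draw to the intended spread, and cap the level where distortion stops growing. If you shift whole limbs in time, pilot desynchronising the joints within each limb instead, since figures with intact limbs can still look human and need more scrambling and longer viewing.
2. If the simulated track fails to fall, check the response coding and step direction. Three correct answers should reduce scrambling and one error should increase it. A one-down, one-up rule with equal steps targets chance and will wander.
3. If both checks pass and you show one clip per trial, suspect response bias. Calling intact figures scrambled drives the track upward regardless of level. Show both versions and ask which is natural.
4. If only newcomers struggle, give 30 to 50 easy practice trials with feedback, and try two-second clips if they remain below 90% correct.

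Should tracks still wander, use six or seven constant levels with 30 to 40 trials each. That will show whether accuracy ever reaches the staircase's target, and plotting your existing trials by level and action may already reveal this.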